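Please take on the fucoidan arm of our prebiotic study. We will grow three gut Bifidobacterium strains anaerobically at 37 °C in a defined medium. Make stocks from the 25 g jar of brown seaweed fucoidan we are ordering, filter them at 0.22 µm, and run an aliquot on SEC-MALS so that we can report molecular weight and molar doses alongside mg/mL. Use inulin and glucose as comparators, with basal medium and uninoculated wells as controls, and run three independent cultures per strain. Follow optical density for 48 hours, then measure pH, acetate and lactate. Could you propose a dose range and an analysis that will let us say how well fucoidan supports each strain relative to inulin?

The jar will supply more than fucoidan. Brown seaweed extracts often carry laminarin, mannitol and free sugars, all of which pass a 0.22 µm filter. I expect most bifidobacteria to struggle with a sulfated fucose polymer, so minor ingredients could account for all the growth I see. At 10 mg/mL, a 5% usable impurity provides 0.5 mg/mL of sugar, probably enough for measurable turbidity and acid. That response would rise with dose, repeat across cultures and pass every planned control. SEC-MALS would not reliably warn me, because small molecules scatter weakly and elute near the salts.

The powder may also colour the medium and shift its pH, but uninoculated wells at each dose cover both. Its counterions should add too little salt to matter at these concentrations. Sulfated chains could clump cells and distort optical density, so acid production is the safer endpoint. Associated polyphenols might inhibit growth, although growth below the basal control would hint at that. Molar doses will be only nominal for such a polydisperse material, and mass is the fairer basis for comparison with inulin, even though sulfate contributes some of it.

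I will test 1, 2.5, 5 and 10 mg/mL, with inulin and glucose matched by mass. Those doses assume that the jar holds mainly what its label says. Which of my measurements would fail if it did not? None would, because neither size nor fermentation identifies a sulfated fucose polymer. The scale of the risk is something that limited experimental evidence suggests and that I could not infer: powder sold as fucoidan can be mostly glucan or mannitol, yet give a believable SEC-MALS result.

Before making stocks, I will therefore have this lot's hydrolysed sugars, including mannitol, and its sulfur content measured per gram. If fucose or sulfate is scarce, I will order different material and assign this jar no fucoidan molarity. Even a genuine lot may carry fermentable extras, so I will also culture a portion washed on a 10 kDa filter.

For each strain, I will then compare basal-subtracted acetate plus lactate with inulin at 5 mg/mL, pairing by culture and giving confidence intervals. Growth curves and pH will be supporting measures, and activity lost on washing will not count towards fucoidan.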